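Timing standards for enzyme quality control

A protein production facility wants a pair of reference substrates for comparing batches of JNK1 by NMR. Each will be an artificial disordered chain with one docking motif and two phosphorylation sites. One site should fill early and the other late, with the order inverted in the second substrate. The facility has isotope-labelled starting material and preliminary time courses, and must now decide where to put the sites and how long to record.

The natural choice is to put the early site close to the motif, where tethering should favour it. For JNK1 this gives little separation across about 13 to 43 residues downstream. Order there depends chiefly on the acceptor and its neighbours. Natural substrates can conceal this: the fast, near sites of c-JUN are serines, while its slow, far sites are threonines.

1. Place both sites on the C-terminal side of the motif, within that range. Upstream sites react very slowly and may remain incomplete, probably because the chain must double back.

2. Make the early site serine and the late site threonine, each followed by proline.

3. Match the flanks. This is essential, because a well-flanked threonine can outrun a poorly flanked serine. Build the second substrate by exchanging only the acceptors.

4. Assign peaks with single alanine mutants and record replicate time courses. Fit occupancy to p(t) = 1 − exp(−kt). Record for about 3/k_slow, when the late site should reach 95%, and confirm that both approach completion.

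5. Calculate r = k_fast/k_slow for each substrate. At 90% early occupancy, late occupancy is 1 − 0.1^(1/r). A ratio of 2 gives 68%, which is poor separation, while 10 gives 21%.

6. If the order does not invert, suspect residual flank bias. Equalise more of the surrounding sequence, or move each acceptor together with its flanks.

7. Look for lags and for changed rates in the alanine mutants. If neither appears, treat the order as statistical, with a fraction r/(1 + r) of molecules modified at the fast site first.

These rules rest mainly on one scaffold with few replicates, and other laboratories' findings are mixed. Test the inversion before adopting the standards. Distance may matter more outside this range. For another kinase, separately swap segments, move the motif and exchange acceptors to find what controls order.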